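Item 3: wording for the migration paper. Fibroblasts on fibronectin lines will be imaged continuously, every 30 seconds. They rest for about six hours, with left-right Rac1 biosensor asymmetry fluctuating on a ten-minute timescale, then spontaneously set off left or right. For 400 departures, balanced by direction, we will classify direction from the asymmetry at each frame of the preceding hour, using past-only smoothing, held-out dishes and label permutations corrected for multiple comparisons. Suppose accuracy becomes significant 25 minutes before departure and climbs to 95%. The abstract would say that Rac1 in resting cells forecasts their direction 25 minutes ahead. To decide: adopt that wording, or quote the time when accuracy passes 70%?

Both candidate times are counted backward from a departure that you already know happened, so consider what that alignment does to a fluctuating signal. Imagine that Rac1 asymmetry wanders randomly with a ten-minute memory, and the cell sets off whenever it happens to reach a threshold on either side. Nothing is decided until that moment. Yet every leftward departure is preceded by a leftward excursion, because the signal had to get there, and accuracy will climb smoothly as departure approaches.

The numbers could look much like yours. With exponentially decaying correlation, about 8% remains after 25 minutes. For an illustrative threshold of 2.5 standard deviations, that leaves a mean offset of roughly 0.2, giving about 58% accuracy. With 400 departures, the standard error at chance is 2.5 percentage points, so that could well be significant. The onset could thus reflect the signal's memory and your sample size, with no early choice of direction.

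Your safeguards don't address this. Past-only smoothing prevents leakage from later frames, held-out dishes establish generalization, and permutations show that the association is real. The imaginary cell passes all three. What the analysis leaves out is the other five hours or so of rest, when similar excursions may arise and fade without any movement. Someone watching a resting cell would not know which frame lay 25 minutes before departure.

Quoting the 70% crossing reduces the dependence on sample size, but it picks another point on the same curve and inherits the same selection. I would adopt neither wording, and say that, among cells that departed, Rac1 asymmetry shortly beforehand was associated with direction.

Before claiming more, use the full recordings for one forward analysis. From every resting frame in held-out dishes, predict left, right or no departure about 25 minutes later, and compare performance with a threshold model matched to the resting fluctuations. If the data clearly support better forecasts than that model allows, report the forecast with its prospective accuracy. Otherwise, keep the association wording and leave the lead time out of the abstract.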